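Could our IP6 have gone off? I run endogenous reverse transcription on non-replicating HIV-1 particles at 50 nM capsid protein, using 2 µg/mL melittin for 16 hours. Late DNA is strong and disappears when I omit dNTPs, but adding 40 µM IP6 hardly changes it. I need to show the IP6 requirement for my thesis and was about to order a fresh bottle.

Raise the melittin first. Below roughly 2.5 µg/mL at your particle input, nucleotides can enter while cores still work without added IP6, perhaps because leftover membrane supports them. Evidence for that cutoff is limited, so locate your own. Try 10 µg/mL, bracketed by 1, 2.5, 5 and 20, each with and without IP6. Divide supplemented late copies by unsupplemented copies, and keep a dose where that ratio levels off high with good supplemented yield. If only the reactions lacking IP6 decline, insufficient membrane disruption is the likely culprit.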